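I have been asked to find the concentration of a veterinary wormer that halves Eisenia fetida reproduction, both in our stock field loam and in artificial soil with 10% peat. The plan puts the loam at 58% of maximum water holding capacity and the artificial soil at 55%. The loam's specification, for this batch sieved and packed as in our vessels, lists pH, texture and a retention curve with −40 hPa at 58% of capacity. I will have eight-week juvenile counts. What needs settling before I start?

With two soils, I first want to know whether the worms will find water equally available in both. A percentage of capacity does not guarantee that, since suction depends on pore sizes. Natural soils can need roughly 65–80% to reach pF 1.6, or −40 hPa, which artificial soil with 10% peat reaches at about 55%. Running such a soil under the usual 40–60% rule would mix a moisture difference into the soil comparison.

This loam's own curve answers the question, though. It puts −40 hPa at 58%, exactly where the plan has it, and it applies to our batch and packing. Setting the water by suction would give the same moisture as the existing instructions. I have no reason to wet the loam further or order another curve.

That leaves the ordinary preparation:

1. I will determine the water already in each soil, so that I know the dry mass going into each vessel.
2. I will multiply the loam's maximum capacity, in grams of water per gram of dry soil, by 0.58, and the artificial soil's by 0.55. Multiplying each by dry mass gives the total water per vessel.
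3. I will dose the loam while it is only slightly moist, and subtract existing water and dosing solution from the amount to add.
4. I will bring vessels to target individually to limit compaction, keeping the packing that the specification describes.
5. After two days I will check worm-free vessels, and I will keep water content within 10% of its target value throughout.
6. I will use one worm batch and the same food, remove adults at four weeks and count juveniles at eight.

The EC50s could still differ severalfold, since equal suction does not make soils alike in other respects. I will run the test at 58% and 55% as written, and fit each dose response against its own controls.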